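To sort drug-sensitive channel mutants from insensitive ones, physiologists often watch calcium enter resting cells. With the force sensor PIEZO1, that can misclassify a mutant whose currents the drug still prolongs during stretch. Possibly force uncovers another binding site. The broader point is that measurements on a relaxed system needn't tell you its abilities under tension.

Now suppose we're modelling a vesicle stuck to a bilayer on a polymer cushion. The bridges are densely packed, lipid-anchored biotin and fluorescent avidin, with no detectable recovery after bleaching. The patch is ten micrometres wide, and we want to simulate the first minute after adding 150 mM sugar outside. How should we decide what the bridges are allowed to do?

Notice that our evidence is again from the relaxed state, and our question about the tense one. Bleaching takes the place of calcium imaging, and water forced into the contact provides the stretch. Pin the bridges down, and our model may invent breakage because we've forbidden movement.

With neutravidin on ordinary supports, blisters push apparently fixed bonds away intact, because stretching far outdoes diffusion. Crowding gives smaller, more peripheral holes that are nonetheless empty of linker. For our cushion and avidin, we can only suspect as much. So film lipid and linker separately through the shock. If dark holes open under domes while total background-subtracted linker intensity stays constant, let the simulated bridges slide under load.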